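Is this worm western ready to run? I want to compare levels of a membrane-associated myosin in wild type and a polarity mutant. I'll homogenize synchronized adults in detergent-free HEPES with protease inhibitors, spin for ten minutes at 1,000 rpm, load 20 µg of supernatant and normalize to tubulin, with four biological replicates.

Best answer: Not yet, because you discard material before measuring. A step meant for coarse rubbish can take the target too, in amounts that depend on its surroundings. Fibrous water prefilters remove cells far below their rating, probably by trapping them inside.

Your spin can similarly bring down membranes carrying myosin. Whichever strain pellets more will seem to contain less. Even at 1,000 rpm, redistribution can mimic a twofold loss, and neither tubulin nor replication corrects it.

Add uncleared lanes: boil about 100 adults in 60 µl of SDS lysis and sample buffer, and load a quarter. Also resuspend your pellets to their supernatants' volumes and load equal volumes of both, since equal masses would distort the proportions. Report an abundance change only if the uncleared lanes show one.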